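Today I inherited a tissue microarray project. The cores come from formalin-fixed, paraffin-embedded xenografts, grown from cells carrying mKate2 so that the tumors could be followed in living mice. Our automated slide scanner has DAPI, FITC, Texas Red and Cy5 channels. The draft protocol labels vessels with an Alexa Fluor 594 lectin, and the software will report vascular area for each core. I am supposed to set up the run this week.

The label used for live imaging catches my attention, because it is still in those tumor cells. mKate2 can keep fluorescing after fixation, embedding and dewaxing, without retrieval or antibody detection. Its excitation and emission peaks are about 588 and 633 nm, against 590 and 617 nm for the lectin's dye. From those spectra, I expect the scanner to record both as Texas Red.

The software would report vessel area plus reporter area above threshold, less any overlap. Tumor cells fill much of a core, so vascular area could come out severalfold too high. I will work in this order.

First, before ordering the lectin, I will dewax and rehydrate one array section, coverslip it with only DAPI, and scan all four channels.

Second, I will scan unlabeled xenografts with matching treatment and processing. Automatic exposure and display scaling must be off for a fair comparison. Filled red cell bodies seen only in labeled tumors would point to mKate2.

Third, unless that channel proves empty, I will order the Alexa Fluor 647 conjugate and excite near 640 nm, checking my DAPI-only array for leakage into Cy5. Alexa Fluor 488 is my fallback if green background is tolerable.

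Fourth, I will confirm that the lectin picks out vessels in unlabeled tumors and set the threshold from these controls. The array without lectin must score close to zero in the measurement channel.

Fifth, if anyone has already stained slides using the draft protocol, I will request new cuts. A higher threshold would discard vessels along with equally bright tumor cells, and a tumor mask could clip adjoining capillaries.

Survival is known qualitatively from mouse airway, so these tumors need their own check. Weak expression, long fixation or heat retrieval might dim the reporter, and I will inspect cores from every donor block.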